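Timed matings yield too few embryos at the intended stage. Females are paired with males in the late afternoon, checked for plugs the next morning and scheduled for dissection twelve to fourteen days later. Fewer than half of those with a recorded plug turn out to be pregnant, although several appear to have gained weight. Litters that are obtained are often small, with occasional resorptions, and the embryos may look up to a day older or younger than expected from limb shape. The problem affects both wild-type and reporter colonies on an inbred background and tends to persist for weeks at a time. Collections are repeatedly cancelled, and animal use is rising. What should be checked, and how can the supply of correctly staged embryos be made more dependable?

Check the males and mating records first, since a plug only proves mating and inbred strains often conceive poorly. Replace studs with repeated unproductive plugs, using proven, singly housed males aged three to eight months, rested for several days between matings. Pair them with females aged eight to sixteen weeks in proestrus or estrus.

Because both colonies slump together, also check for nighttime light, vibration, temperature swings and diet changes, especially if every stud performs badly. Minimize disturbance after plugging.

Weigh females at plugging and around E8 to E10. A gain of about 2 g or more suggests pregnancy, and nonpregnant females can be reused. Separate pairs promptly, try two to four hour matings, and stage each embryo morphologically. If supply stays poor, buy timed pregnant females or, where background permits, use CD-1 dams.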